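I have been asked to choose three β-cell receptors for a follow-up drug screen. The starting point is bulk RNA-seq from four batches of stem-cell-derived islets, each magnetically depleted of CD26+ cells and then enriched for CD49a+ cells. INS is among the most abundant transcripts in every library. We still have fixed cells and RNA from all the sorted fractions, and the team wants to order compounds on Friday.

Stain the saved CD49a+ cells for insulin and somatostatin before ranking anything. That is my first job, because δ cells can follow β cells through this sort and make up perhaps a sixth of the product. Their receptors would then land on my shortlist, however high INS is. My usual partner for insulin, SLC18A1, would leave them unidentified.

I will score several hundred well-separated cells per batch as insulin-only, somatostatin-only, both or neither. Dividing by all DAPI+ cells gives me estimated β purity from the first group and δ carryover from the second. I will also run INS, GCG and SST qPCR on the CD26+, CD49a+ and flow-through RNA. An SST peak in the CD49a+ fraction would support co-purification.

Results differ between labs, so our own counts must decide this. If carryover is substantial, I will label the libraries β-enriched with δ cells. Before we buy compounds, I will co-stain each finalist with insulin and with somatostatin, keeping receptors that are clearly present in β cells.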